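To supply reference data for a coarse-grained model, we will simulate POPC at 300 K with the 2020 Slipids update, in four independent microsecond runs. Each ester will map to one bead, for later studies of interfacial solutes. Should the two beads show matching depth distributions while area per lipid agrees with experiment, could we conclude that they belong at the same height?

Review: Poor sampling is an unlikely explanation for such a match, given four long, independent runs.

My concern is that the geometry would be copied from just outside the region that the parent model was revised to reproduce. A revision can buy accuracy there at its neighbours' expense, while leaving overall packing intact.

This update improves the headgroup and glycerol, and probably in doing so redirects the chains. It gives overlapping esters, whereas the original puts sn-1 deeper at practically the same area. Your result would thus reflect the release, and could pass a misplaced bead to every later solute study.

Please run both versions with identical settings and 1.4 nm cutoffs. Test whether sn-1 lies deeper beyond block-averaged uncertainty. Because that expectation rests on structural reasoning, also compare each chain's order with NMR. Expect the update to show roughly four times the sn-1 error, with false splitting above 0.02 between the hydrogens at C2 and at C3. If so, map the ester beads from the original.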